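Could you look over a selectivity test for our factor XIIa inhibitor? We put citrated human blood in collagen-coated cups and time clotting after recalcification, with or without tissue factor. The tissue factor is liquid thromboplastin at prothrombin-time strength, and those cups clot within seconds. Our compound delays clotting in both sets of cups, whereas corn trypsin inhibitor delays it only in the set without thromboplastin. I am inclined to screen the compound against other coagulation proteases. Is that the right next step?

Yes, run the screen. Inhibition in the presence of tissue factor (TF) can be on-target when blood flows briefly at arterial shear over a modest coating of immobilised TF. Fibrin then takes minutes to form and can still depend partly on FXIIa. Labs disagree on that finding, so check it with corn trypsin inhibitor (CTI) if you move to perfusion.

Your cups contain a large excess of TF mixed throughout the blood. They clot before FXIIa can contribute appreciably, as your CTI control confirms. A delay there points to another activity of the compound.

1. Repeat the TF test across a range of compound concentrations, keeping the solvent constant and retaining CTI as the reference.
2. Measure prothrombin time in factor XII-deficient plasma with and without compound. A persisting delay confirms an action outside FXIIa.
3. Test purified thrombin, factor Xa and TF–factor VIIa, and compare each potency with that against FXIIa.

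You can keep treating the thromboplastin cups as an FXIIa-independent control.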